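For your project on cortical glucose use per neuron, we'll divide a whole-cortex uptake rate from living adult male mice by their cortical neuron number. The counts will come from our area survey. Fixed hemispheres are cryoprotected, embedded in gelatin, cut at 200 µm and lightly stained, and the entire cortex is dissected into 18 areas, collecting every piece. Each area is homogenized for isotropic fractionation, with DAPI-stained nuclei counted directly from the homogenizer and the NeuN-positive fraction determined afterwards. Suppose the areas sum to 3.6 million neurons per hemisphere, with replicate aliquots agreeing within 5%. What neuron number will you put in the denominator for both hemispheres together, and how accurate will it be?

Doubling the survey total gives 7.2 million neurons. Differences between hemispheres should be small, so the doubling is reasonable. The 5% agreement, however, measures only how reproducibly a suspension is sampled. Any nuclei destroyed or missed in preparing it are absent from every aliquot alike.

An outside comparison is therefore useful. From memory, whole-cortex counts in adult mice are about 10 to 14 million for both hemispheres, depending on strain, method and whether the hippocampus is included. A rough check agrees, since about 110 to 120 cubic millimetres of cortex at around 90,000 neurons per cubic millimetre gives 10 to 11 million. These are recalled figures, but 7.2 million is well below them.

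Missing tissue is an unlikely explanation because every piece is collected, and counting directly from the homogenizer removes transfer losses. Sectioning damages some nuclei, but a diameter near 10 µm in a 200 µm section puts only about 5% at a cut. The remaining processing is harder to dismiss. Small, fixed, gelatin-embedded pieces may dissociate incompletely or lose nuclei during grinding, while staining and prolonged handling may weaken DAPI or NeuN detection. None of the stated checks measures this recovery. A shared loss could leave comparisons among areas useful while biasing their sum.

The bias would pass directly into the result. If the true count were 10 million, dividing by 7.2 million would overstate glucose use per neuron by about 40%, and at 14 million it would nearly double it.

The survey total therefore carries a substantial risk of undercounting and should not be used as 7.2 million ±5%. The denominator should come from isotropic fractionation of unsectioned, unembedded cortices from matched males, dissected to the same boundaries as the uptake measurement, with uncertainty estimated across animals. Until then, about 10 million is a reasonable placeholder, resting on recalled values and uncertain by perhaps 30 to 40%.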